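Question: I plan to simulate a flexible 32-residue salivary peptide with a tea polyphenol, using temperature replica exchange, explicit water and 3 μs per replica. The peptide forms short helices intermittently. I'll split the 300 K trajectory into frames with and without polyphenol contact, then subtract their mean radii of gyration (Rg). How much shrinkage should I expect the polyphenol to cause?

Best answer: Think about where your control comes from. It is whatever remains of the treated sample once the binding events are removed. If binding favours certain shapes and sampling is incomplete, that remainder can be short of those shapes, so it misrepresents the untreated molecule.

Your polyphenol might hold on to compact peptides and leave extended ones to be counted as free. You would then report shrinkage even if the mean size hadn't changed.

In REST2 simulations of a disordered protein, probably for this reason, unbound frames can be about 1 Å more expanded than a ligand-free run, despite passing convergence checks. That can be the whole apparent compaction. For your peptide this is only a suspicion, and neither size nor direction is predictable.

Simulate the peptide alone, matching force field, box, temperature ladder and length. Report bound Rg minus this apo value, combining blocking errors in quadrature. Check the unbound frames against apo too: a mismatch rivalling your bound–unbound gap disqualifies that gap as evidence. Finally, map Rg against helicity for the bound and apo ensembles, because compact helical states can gain population at constant mean size.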